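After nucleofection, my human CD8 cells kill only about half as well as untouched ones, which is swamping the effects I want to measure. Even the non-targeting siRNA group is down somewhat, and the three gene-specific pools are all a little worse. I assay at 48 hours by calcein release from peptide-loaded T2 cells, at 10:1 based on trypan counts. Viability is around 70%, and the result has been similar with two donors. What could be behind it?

Most likely the cells haven't recovered from nucleofection, since even the non-targeting group is down. At 70% viability, trypan also counts damaged cells that will never kill, so your effective ratio may be well below 10:1. I would work through the causes in this order:

1. The pulse has stressed the cells. Use the programme matched to their activation state, keep time in nucleofection solution short, add warm medium immediately and transfer gently after ten minutes. Recover them in their usual IL-2, typically 50 to 100 IU/mL, and assay at 72 to 96 hours if knockdown lasts. If necessary, try a gentler programme.

2. You are plating fewer healthy effectors than you think. Remove dead cells with Ficoll or magnetic depletion, then count annexin V negative, viability dye negative cells by flow. Process the untouched cells identically.

3. The siRNA dose is adding toxicity. Titrate roughly 30, 100 and 300 nM and use the lowest that gives good knockdown, matching the control concentration. All three pools being slightly worse could reflect off-target effects or real biology, so confirm with individual siRNAs.

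To separate these in one experiment, compare untouched, solution-only, pulse-only and non-targeting cells at 48 and 96 hours, with ratios from 20:1 down to 1.25:1. A drop with solution alone implicates buffer or handling, a drop with pulsing implicates electroporation, and any further drop implicates the RNA. If cleanup and recounting close the gap, it was cell numbers. Staining CD107a on live CD8 cells will show whether the survivors themselves are impaired.

Measure gene effects against the non-targeting group, using the shift across the whole ratio curve and normalising within each donor. Some penalty relative to untouched cells is normal.

If knockdown fades before killing recovers, switch to Cas9 RNP knockout, which lets you rest and expand the cells for seven to ten days. Self-delivering siRNA is the alternative when you need only partial knockdown.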